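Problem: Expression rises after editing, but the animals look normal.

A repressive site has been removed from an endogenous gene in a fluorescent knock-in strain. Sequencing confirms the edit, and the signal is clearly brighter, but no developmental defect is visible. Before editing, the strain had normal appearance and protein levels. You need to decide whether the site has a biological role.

Most people first score more animals, but that cannot restore activity lost to a tag. A fusion can pass routine checks while being too weak to cause an overexpression phenotype. Instead, recreate the exact edit in the untagged parent, since crossing will not practically remove an adjacent tag. Keep the tagged lines for quantifying expression, and judge the phenotype by comparing untagged mutants with their parent. If RT-qPCR shows similar changes in both backgrounds but untagged mutants are more affected, suspect tag interference. The frequency of this cause is unknown.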